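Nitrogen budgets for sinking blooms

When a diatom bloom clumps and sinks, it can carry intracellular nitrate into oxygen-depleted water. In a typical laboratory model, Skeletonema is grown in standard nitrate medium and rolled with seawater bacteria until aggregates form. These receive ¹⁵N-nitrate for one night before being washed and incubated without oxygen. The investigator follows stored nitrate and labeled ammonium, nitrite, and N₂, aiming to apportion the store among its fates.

The growth medium is the detail that matters here. Cells raised on ordinary nitrate meet the tracer with a reserve already inside them, beyond the reach of any wash. Labeled nitrate may consequently make up half of the final store or less. Since nitrate analysis counts the whole store and product analysis counts only the label, a direct comparison can understate yields two- to threefold. That range rests on limited evidence, and each preparation needs its own measurement, even if it was starved first.

Begin by setting aside three or more replicates of washed aggregates at time zero. Rupture the cells by freezing and thawing several times, and correct for nitrate in the water carried with them. Determine total nitrate and ¹⁵N-nitrate on the same extracts. The isotope determination requires removal of existing nitrite, cadmium reduction of nitrate to nitrite, and conversion with sulfamic acid to N₂ for isotope ratio mass spectrometry. Then calculate:

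f = ¹⁵N-nitrate / total nitrate

Yield = increase in product excess ¹⁵N / (f × decrease in total stored nitrate)

Excess ³⁰N₂ contributes two labeled atoms per molecule, and excess ²⁹N₂ contributes one. Include the uncertainty of f in every yield, and total the three products before interpreting any remainder. Bacteria can divert much of the store to nitrite and N₂, so a small corrected ammonium yield may be real, but those fates must be shown by direct measurement.

The calculation holds while f is unchanged. Confirm that the aggregates acquire no nitrate from the water, or follow f through the incubation. Product formation should coincide with depletion of the store, and recovery significantly above 100% signals an error.

Where f was overlooked, frozen time-zero aggregates can still supply it. Without them, the tracer's enrichment gives only minimum yields. Report these alongside calculations for several plausible fractions, and consider unlabeled product before proposing an additional sink.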